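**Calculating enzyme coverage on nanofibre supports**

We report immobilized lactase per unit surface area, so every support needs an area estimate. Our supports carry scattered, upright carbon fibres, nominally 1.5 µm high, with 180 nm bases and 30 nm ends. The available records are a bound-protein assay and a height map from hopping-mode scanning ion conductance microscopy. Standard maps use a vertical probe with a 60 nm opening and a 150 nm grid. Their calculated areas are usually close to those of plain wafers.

1. **Establish whether the map could have registered the fibres before using its area.** The probe stops only when current drops to the setpoint. Alongside a near-vertical fibre, that may not happen until it approaches the wafer. Missing fibres make the area too small and the enzyme coverage too high, and deconvolution cannot recover them.

2. **Work out arctan[(base width − tip width)/(2H)] for fibre height H.** This gives the wall's angle from vertical, about 3° for ours. With ends narrower than the opening and much finer than the grid, expect a falsely smooth map. A tighter grid helps locate ends but leaves wall sensitivity unchanged.

3. **Acquire new maps with the probe and hop direction at about θ = 35° above the wafer.** This matters most, because a wall restricts current more effectively when the opening points toward it.

4. **Set the hop distance above H/sin θ.** This estimate, about 2.6 µm, is what clears a single fibre. Add margin for taller ones.

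5. **Rotate the support and scan again.** Each fibre hides approximately H/tan θ, or 2.1 µm, of the ground behind it.

6. **Correct the slope and rotate into wafer coordinates.** Uncorrected fibres resemble steps and give misleading areas. Use height = w sin θ + u cos θ, where w is directed back along the probe and u is perpendicular and upward.

7. **Check fibre shape and spacing by electron microscopy, and record noise on a calibration grid at the working angle.** Both distorted widths and noise bias the area.

8. **Qualify the opening, setpoint and grid spacing on a reference array, then inspect it for damage.** The effect is thinly documented, its threshold angle is unknown, and side contact is possible.

9. **Divide bound enzyme by the wafer area plus the verified fibre sidewall area.** Both surfaces can carry protein.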